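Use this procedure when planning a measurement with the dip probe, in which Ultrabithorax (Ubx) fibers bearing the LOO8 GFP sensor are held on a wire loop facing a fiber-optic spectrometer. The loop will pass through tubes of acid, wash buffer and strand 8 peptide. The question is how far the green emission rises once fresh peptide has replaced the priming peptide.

1. Make both the acid and wash tubes 1.0–1.25 M in NaCl. This determines whether the probe responds. The familiar 0.5 M yields no significant recovery, and 1.5 M yields a background that matches the signal. Salt is thought to keep the empty sensor from attaching to Ubx, though it might instead aid refolding or protect against acid.
2. Load two loops with fibers of 10% LOO8-Ubx and 90% plain Ubx, 10–20 µm thick. Pure fusion fibers and thicker ones retain more background, while very thin ones snap.
3. Dip both for 10 minutes in the salted 0.1 M glycine-HCl, pH 2.0, to release the priming peptide.
4. Give three 10-minute dips in the salted phosphate, pH 8.0, to clear acid and released peptide.
5. Leave one loop overnight at 25°C in 120 µM peptide in phosphate with 0.5 M NaCl. Leave the other in buffer alone to reveal residual emission.
6. Report the difference between their spectra. Performance beyond one cycle has yet to be shown, so load new fibers for the next measurement.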